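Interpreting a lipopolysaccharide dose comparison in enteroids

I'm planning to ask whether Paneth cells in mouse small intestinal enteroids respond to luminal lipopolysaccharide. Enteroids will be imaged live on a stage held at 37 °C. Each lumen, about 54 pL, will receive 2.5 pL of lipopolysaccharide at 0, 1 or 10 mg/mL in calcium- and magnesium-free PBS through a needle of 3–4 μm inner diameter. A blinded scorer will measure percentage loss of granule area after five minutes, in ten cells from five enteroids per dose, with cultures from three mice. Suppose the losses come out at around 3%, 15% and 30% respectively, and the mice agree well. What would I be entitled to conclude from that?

The obvious reading is that lipopolysaccharide delivered into the lumen causes rapid, dose-dependent granule release from Paneth cells. Adding 2.5 pL to 54 pL dilutes it about 23-fold, so the 15% and 30% losses correspond to luminal concentrations of roughly 0.04 and 0.4 mg/mL.

What could undo that reading is the injection itself. Puncturing the epithelium, stretching the lumen or introducing calcium- and magnesium-free saline could conceivably provoke secretion without any bacterial stimulus. For this to explain your result, however, the procedure would have to cause substantial release on its own and cause more of it in the higher-dose groups.

Your zero-dose group tests this directly. It receives the same needle, volume and vehicle, and loses only about 3% of its granule area. That figure covers the combined effects of puncture, pressure, saline, spontaneous release and imaging drift. A small effect is also what you would expect physically, since the injection adds under 5% to the luminal volume and barely dilutes the calcium and magnesium already there. Because the procedure is the same at every dose, it cannot account for a rise from 3% to 15% to 30%. Blinded scoring guards against biased tracing, and agreement among the mice shows that one unusual culture is not driving the trend.

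The straightforward interpretation therefore holds. Report the effects as about 12 and 27 percentage points above vehicle, with the mouse as the unit of replication (n = 3) and cells and enteroids nested within it. You would be entitled to conclude that luminal injection of this lipopolysaccharide preparation triggers Paneth cell granule release within five minutes, with a larger response at the higher dose.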